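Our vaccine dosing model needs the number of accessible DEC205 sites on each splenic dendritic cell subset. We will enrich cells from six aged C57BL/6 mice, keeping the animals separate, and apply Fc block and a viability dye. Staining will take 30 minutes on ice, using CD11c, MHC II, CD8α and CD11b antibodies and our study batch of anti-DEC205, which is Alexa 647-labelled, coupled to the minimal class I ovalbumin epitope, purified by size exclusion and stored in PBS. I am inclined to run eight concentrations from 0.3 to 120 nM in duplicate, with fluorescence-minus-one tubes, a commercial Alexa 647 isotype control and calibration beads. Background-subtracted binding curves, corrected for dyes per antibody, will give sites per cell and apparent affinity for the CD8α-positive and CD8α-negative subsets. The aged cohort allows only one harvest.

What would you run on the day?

The concentration range looks sensible, and staining on ice should keep internalisation small. Thirty minutes may leave the lowest points short of equilibrium, but that affects apparent affinity more than the plateau you need. Fc block and the viability dye address two familiar sources of background.

My concern is whether bound fluorescence from this particular batch means occupied DEC205. The antibody carries both dye and SIINFEKL, a fairly hydrophobic peptide. Coupling could have weakened recognition or made the conjugate sticky, and size exclusion does not rule out aggregates forming later in PBS. The peptide also binds H-2Kb, which these mice express, although tethering probably makes that route less likely than general adhesion.

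Neither background control would reveal this. The fluorescence-minus-one tubes contain no conjugate, and the commercial isotype carries no peptide, so peptide-driven binding would survive subtraction and be counted as receptors. The proportional error would be greatest in the CD8α-negative subset, where true expression is low. I cannot tell whether your batch behaves this way, but even a smooth, apparently saturating curve would not exclude it.

On the day, I would run your titration with a matched tube at every concentration, preblocked with unlabelled, peptide-free anti-DEC205 of the same clone, kept at a hundredfold excess during staining. Calculate sites from total minus blocked signal, using the duplicate tubes for this if cells are scarce. Rehearse that comparison beforehand on one young C57BL/6 spleen, and harvest the aged cohort only once the batch shows saturable, largely blockable binding on CD8α-positive cells.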